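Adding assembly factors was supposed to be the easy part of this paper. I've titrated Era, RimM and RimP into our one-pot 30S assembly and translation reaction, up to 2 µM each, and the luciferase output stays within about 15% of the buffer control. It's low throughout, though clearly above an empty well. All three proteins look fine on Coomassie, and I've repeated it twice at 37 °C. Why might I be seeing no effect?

My best bet is that most of your light comes from ribosomes that were already assembled, usually 30S contaminating the 50S prep, which the factors would barely affect. An empty well can't reveal that. Run the complete reaction without 16S rRNA or its template, alongside a no-reporter control and one with native 30S replacing the assembly components.

If omitting 16S changes little, you aren't measuring assembly yet. Test the translation mix with and without 50S to locate the contamination, and check the 30S proteins for residual RNA. Repurify the 50S through one or two 10 to 40% sucrose gradients at about 1 mM magnesium, discarding the side of the peak nearest the 30S.

If native 30S also gives little light, translation is limiting. Titrate magnesium in 2 mM steps and check the 50S and reporter before revisiting the factors. Add some factor storage buffer to this control too, as salt and glycerol can inhibit.

If the signal needs 16S and native 30S is much brighter, assembly is probably stalling at a step these factors can't rescue. Substitute native 16S, since unmodified transcripts assemble poorly and extra end sequences can hurt. Check the protein pool too, especially S1, which is easily lost. For a benchmark, reconstitute separately at 42 °C in about 330 mM KCl and 20 mM magnesium, then exchange into translation buffer. Failure there implicates the RNA or proteins.

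Once assembly is measurable, try the factors together as well as singly, at 30 and 37 °C, and take a time course over two hours. They may speed up assembly without changing the endpoint, and their effects often show better in the cold. Keep them at least equimolar with 16S, and make sure Era has GTP.

Only then would I suspect the preps. Coomassie says nothing about activity, so test Era's GTPase and look for aggregation by gel filtration. If luciferase remains uninformative, follow 30S formation directly on sucrose gradients.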